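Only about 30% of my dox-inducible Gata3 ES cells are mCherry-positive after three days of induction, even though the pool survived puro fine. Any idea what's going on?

My best bet is silencing of the inducible cassette, which is common in ES cell pools. Puro usually reports on a separate constitutive promoter, so survival doesn't guarantee a working TRE. A close second is that nonresponders have taken over. Even in serum/LIF, a potent factor can start differentiation within a day, after which its cells divide more slowly and die more often. Losing one doubling a day would turn an 80% positive pool into about a third by day three. Weak induction is third, from old dox or limiting rtTA, especially if rtTA isn't under selection.

To separate these, run flow at 24, 48 and 72 hours with fresh dox at 0, 0.1, 0.5, 1 and 2 µg/ml, replaced daily. Include a viability dye and collect the floating cells too. A high early percentage that falls means responders are being lost, so harvest at about 24 hours or lower the dose. A distinct negative population from the start at every dose points to silencing or missing rtTA. If the whole population is dim and rises with dose, use more dox. Transiently transfecting rtTA will show whether it is limiting, and a Gata3 stain will reveal expressing cells that mCherry misses, particularly behind an IRES.

For silencing, return to an early passage and maintain selection for every component. You can also sort positives after a 12 to 16 hour pulse and expand without dox, though some may differentiate. The more dependable fallback is to pick 12 to 24 clones and test duplicate wells, keeping the uninduced copies. Use tetracycline-free serum, since leaky Gata3 selects against your best responders.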